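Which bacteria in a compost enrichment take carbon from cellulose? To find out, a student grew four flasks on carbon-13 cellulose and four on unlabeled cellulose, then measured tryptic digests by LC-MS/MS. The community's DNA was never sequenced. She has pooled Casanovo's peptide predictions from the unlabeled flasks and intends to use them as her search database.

Each peptide is fragmented repeatedly, and imperfect spectra yield misreadings of equal mass. Pooling therefore puts the real sequence beside rivals tailored to the same data. Only one candidate wins each spectrum, so a winning rival erases a true identification, and rejecting it afterward leaves a blank. It follows that filtering must precede searching. Admit only scores above 0.99, since the peptides freed can outnumber those sacrificed. Because this threshold has had little testing, rerun the whole search at neighboring values and choose whichever yields most labeled peptides matching plausible references in two or more flasks.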